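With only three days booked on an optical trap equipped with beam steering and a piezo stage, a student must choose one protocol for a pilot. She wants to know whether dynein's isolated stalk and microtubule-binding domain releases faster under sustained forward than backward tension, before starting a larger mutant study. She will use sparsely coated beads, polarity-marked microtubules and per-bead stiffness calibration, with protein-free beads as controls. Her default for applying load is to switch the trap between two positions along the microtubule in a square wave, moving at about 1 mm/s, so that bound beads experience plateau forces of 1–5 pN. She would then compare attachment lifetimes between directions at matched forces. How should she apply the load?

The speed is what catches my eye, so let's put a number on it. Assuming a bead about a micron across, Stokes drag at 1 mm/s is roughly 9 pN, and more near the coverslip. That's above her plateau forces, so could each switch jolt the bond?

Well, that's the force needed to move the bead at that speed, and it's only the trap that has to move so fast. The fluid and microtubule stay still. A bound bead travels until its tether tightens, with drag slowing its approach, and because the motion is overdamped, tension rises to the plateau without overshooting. But a jolt needn't overshoot to matter. The bond goes from nothing to a few piconewtons in under a millisecond, which is thousands of piconewtons per second, and she wants to know about sustained tension. So I'm wondering whether a bond that's just been yanked is in the same state as one eased up to the same force. If it isn't, matching plateaus won't help, and neither will throwing out early releases.

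I couldn't tell you the answer from a desk. The experimental evidence on this fragment, slim as it is, is that jumps can speed up forward release and produce an asymmetry that fades under slow loading. Nobody has pinned down why, or how fast is safe.

With room for one protocol, I'd have her park the trap and drive the stage back and forth. At 0.025 pN/nm, 225 nm/s gives a nominal 5.6 pN/s. She should keep just the events that start unloaded, and turn the rupture forces into release rates using the loading slopes she actually records. I'd also fit in a few beads carrying the complete motor domain without nucleotide, which is asymmetric under ramps. Then, if the fragment's two directions overlap, she'll know the assay could have seen a difference.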